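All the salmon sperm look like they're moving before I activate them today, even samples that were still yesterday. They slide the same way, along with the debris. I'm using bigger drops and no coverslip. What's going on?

That is almost certainly the drop flowing. Debris can't swim, so when it travels with the sperm, the liquid is carrying both. A large uncovered drop keeps moving as it spreads, evaporates and catches draughts, and your samples are probably fine.

Go back to a small volume, about 5 to 10 µL under a 22 mm coverslip, or better still a counting chamber 10 to 20 µm deep. Let the unactivated sample settle for a few seconds, then look at the tails under phase contrast or dark field. Quiescent sperm have still tails and hold their position relative to the debris, whereas activated ones beat and follow their own paths. If the drift persists, check that the stage is level, shield it from air vents and make sure the coverslip isn't floating.

If some cells really are swimming once the flow stops, look for water on the slide or tips, or urine in the milt. Either can dilute the potassium that keeps salmon sperm still, so retry with dry equipment and fresh immobilising solution.

For the actual measurements, you can't wait long for drift to settle, as salmon sperm only swim well for about 20 to 30 seconds. Focus beforehand, mix with cold activator, load promptly and record at a fixed 5 to 10 seconds. Redo any of today's readings, because tracking software can count drifting cells as motile.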